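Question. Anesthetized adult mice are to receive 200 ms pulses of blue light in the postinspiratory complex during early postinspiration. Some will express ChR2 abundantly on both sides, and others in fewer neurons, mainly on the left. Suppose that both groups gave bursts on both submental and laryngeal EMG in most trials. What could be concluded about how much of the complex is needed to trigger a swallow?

Model answer. The measure records that the components of an action occur, while one group receives only partial drive to the circuit that arranges them. Activation and coordination can come apart under such drive, so the presence of all the components does not establish the action.

In the mice with fewer neurons, the swallow pattern generator may be incompletely engaged even though both muscle groups contract. Concluding that a small, mostly unilateral population suffices could therefore overstate its ability. The result shows only that it can activate the muscles.

Sparse, uneven expression can yield a swallow lookalike instead of submental silence. Its laryngeal peak precedes the submental peak, and its activity is confined to the pulse and scales with it. This pattern is provisional, and a single long pulse cannot reveal the scaling. The experiment needs several durations from 40 to 200 ms, with water-evoked swallows as the timing standard. Count a swallow only when the submental peak leads, activity outlasts short pulses, and the slope of burst duration on pulse duration is near zero. Score reversed responses with a positive slope in their own category, apart from both swallows and ordinary laryngeal activation, before comparing the groups.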